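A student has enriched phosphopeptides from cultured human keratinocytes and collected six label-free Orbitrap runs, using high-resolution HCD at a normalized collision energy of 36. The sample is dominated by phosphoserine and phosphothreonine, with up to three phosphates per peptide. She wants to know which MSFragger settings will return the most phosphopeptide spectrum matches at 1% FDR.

1. Phosphate is usually entered as a variable modification. Why does that miss matches here?

It predicts fragments that retain phosphate, whereas most phosphates dissociate at her collision energy.

2. What should she enter instead?

She should replace variable phosphate with labile-mode offsets of 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y. She needs delta mass localization, a −18.01056 fragment remainder and neutral loss removal, but no diagnostic or peptide remainder ions. With shifts reported as variable modifications, she validates in Percolator and filters to 1% FDR. PTMProphet then places the sites, in lability mode with the phosphoric acid loss omitted.

3. Would using both variable phosphate and offsets be safer, especially for triply phosphorylated peptides?

No. Once the phosphates have gone, one summed offset can identify the sequence, and intact candidates contribute little. Offsets alone should give her around 15% more matches than the combination. The two become roughly equal only near NCE 25, where more phosphate survives. She can confirm her own margin by searching one run both ways.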